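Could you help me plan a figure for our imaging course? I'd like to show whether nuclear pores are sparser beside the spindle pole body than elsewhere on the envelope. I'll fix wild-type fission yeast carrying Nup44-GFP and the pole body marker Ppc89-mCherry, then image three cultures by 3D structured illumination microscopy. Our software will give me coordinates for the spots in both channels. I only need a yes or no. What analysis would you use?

A straightforward comparison within each nucleus will do. The choice of nucleoporin becomes a problem when counts are compared between differently tagged strains, which give reproducibly different numbers. You have one wild-type strain and are asking only whether a local depletion exists. Markers from every pore subcomplex show that depletion, so you need no count baseline or additional strain.

1. Grow and fix the three cultures in the same way. Image multicolour beads so that you can align the red and green channels.

2. Collect stacks that span whole nuclei. Select interphase cells with one clear pole body signal, without looking at how their pores are arranged.

3. Reconstruct the images and detect pores with the same settings throughout.

4. Fit a surface to each nucleus using its pore coordinates. Project the pole body onto that surface, and measure the distance along the surface from there to every pore.

5. Define the nearby region before examining the results, for example as everything within 200 nm of the pole body.

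6. Calculate how many pores an even distribution would put there: expected count = total pores in that nucleus × nearby area ÷ total surface area.

7. Sum the observed nearby counts across nuclei in each culture, and divide by the summed expected counts. Pooling matters because such a small patch holds very few pores in any one cell. Obtain a confidence interval by resampling whole nuclei.

8. For the figure, repeat the calculation in successive distance bands and draw one curve for each culture. Place a representative two-colour image beside the plot.

If the nearby ratio is clearly below one across your cultures, answer yes and report that pores are depleted near the spindle pole body. Go ahead with the strain you have.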